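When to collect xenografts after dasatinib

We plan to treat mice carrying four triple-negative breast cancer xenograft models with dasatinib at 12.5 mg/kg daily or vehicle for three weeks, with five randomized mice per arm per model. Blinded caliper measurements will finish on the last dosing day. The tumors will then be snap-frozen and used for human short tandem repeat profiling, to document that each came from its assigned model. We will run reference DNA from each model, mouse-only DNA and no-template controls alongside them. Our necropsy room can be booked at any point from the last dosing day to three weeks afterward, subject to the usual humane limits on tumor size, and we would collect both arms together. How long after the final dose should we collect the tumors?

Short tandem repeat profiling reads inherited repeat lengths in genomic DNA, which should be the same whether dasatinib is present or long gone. Could any lingering effect of three weeks of treatment reach that readout? It would be a real concern if you were measuring phosphorylation and needed an untreated baseline, because you would then have to show that signaling had recovered. Your tumors are only being used to confirm identity, and kinase activity has no bearing on that match.

Treated tumors might be smaller or contain a different share of mouse stroma, but the assay needs only about a nanogram of human DNA, and your mouse DNA control will reveal any host peaks. Routine extraction should remove residual drug, and ordinary matching criteria allow for an occasional lost allele.

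Waiting, meanwhile, has real costs. Vehicle tumors will keep growing and may reach humane limits at different times, which would undo your plan to collect both arms together without adding any data. Book the room for the last dosing day and collect both arms after the final caliper measurements. You need no washout.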